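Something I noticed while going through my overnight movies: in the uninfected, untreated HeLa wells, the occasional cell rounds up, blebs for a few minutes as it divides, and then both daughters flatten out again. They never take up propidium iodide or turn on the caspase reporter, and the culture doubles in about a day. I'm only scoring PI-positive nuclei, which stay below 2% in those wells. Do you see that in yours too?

What you're describing is normal HeLa mitosis. The cells round up, often bleb during anaphase and cytokinesis as the cortex contracts, and then spread again. Two flattened daughters, no PI or caspase signal, daily doubling and under 2% PI-positive nuclei all indicate a healthy culture.

Since you only score PI-positive nuclei, these divisions aren't being counted as deaths, and you can carry on as you are.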